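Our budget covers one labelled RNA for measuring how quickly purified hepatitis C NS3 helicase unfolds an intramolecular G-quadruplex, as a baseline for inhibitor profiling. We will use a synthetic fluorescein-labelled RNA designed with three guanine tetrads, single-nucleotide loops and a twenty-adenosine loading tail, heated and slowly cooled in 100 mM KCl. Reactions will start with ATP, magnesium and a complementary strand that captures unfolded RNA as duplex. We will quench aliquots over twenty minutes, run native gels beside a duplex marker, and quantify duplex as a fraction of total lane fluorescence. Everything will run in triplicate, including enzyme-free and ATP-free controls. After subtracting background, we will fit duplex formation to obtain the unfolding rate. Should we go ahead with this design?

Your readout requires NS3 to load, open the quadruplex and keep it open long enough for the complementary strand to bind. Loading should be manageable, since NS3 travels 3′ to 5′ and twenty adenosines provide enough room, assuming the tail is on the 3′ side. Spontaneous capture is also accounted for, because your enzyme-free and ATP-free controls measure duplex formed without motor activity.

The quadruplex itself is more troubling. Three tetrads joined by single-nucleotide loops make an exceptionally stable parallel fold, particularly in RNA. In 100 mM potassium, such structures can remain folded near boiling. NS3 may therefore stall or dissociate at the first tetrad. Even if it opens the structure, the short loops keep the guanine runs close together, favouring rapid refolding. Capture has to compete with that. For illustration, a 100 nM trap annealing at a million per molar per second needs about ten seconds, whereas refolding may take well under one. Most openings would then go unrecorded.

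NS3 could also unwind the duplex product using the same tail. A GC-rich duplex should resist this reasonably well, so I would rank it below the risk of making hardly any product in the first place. Suppose, though, that you do see plenty of duplex. Would it have come from this stubborn fold? The RNA is designed to be intramolecular, but nothing in your annealing step prevents several strands from forming a quadruplex together. Either form gives identical product once opened, and background subtraction cannot separate two enzyme-driven reactions.

Your design cannot tell us which form NS3 prefers. It is an empirical matter, on a small evidence base, that a helicase can generate substantial duplex wholly from the intermolecular form while the intramolecular band remains unchanged. You could then profile inhibitors against the wrong reaction. A slow band that appears without protein and diminishes after annealing in lithium would flag that second species.

I would firmly change the analysis before proceeding. Follow each species as a fraction of total lane signal, and take your apparent rate from the decline of the fast intramolecular band. Try this first with unlabelled RNA on a stained gel, including the lithium comparison. If that band falls no faster than with trap alone, test a two-tetrad construct before spending your budget.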